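Dear colleague,

A peptide that pulls a sodium channel off its anchoring protein seems to do nothing to resting sensory neurons. Sensitize the cells and it clearly lowers their sodium conductance, probably because the extra channels sent to the surface need anchoring to stay there.

Something similar happens with an antifungal that blocks unsaturated fatty acid production. Cryptococcus shrugs it off in room air but is inhibited at tissue levels of carbon dioxide, possibly through membrane changes. In each case, the convenient baseline leaves out the condition under which the effect appears. Now to your proposal.

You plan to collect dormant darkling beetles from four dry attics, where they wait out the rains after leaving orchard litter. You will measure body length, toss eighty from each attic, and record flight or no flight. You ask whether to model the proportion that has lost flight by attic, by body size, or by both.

Before choosing predictors, notice that your zeros would come from animals facing nothing they normally flee. A capacity used only on demand reads as missing when the demand is withheld. Your tossed beetle is the resting neuron, or the fungus in room air, and wetness is what you have left out. You could get a column of zeros and announce four flightless populations. No model could separate unwilling beetles from unable ones.

These beetles may ignore tossing completely during dormancy and still fly from a wet surface, probably because their drive to find dryness persists. So change the measurement first. Stand an earthen tile in a tray with water half covering it, well away from the sides. Place beetles on it singly, since you want independent observations, and use one cutoff chosen from pilot takeoff times. Record water entries separately. Then model takeoff against attic and size, labelling those that stay as "no flight observed".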